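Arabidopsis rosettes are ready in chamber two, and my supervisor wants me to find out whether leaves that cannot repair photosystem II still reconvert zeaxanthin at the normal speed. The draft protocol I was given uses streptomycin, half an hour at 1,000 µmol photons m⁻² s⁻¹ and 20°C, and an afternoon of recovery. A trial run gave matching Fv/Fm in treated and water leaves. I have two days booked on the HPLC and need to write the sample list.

Does the trial run let me drop either set of pigment samples? It doesn't, because Fv/Fm reports on photosystem II, and epoxidation can lag under streptomycin before any added damage shows. The epoxidase is made in the cytosol, but that only protects its synthesis. Its activity may still respond to interrupted repair, although that explanation is unproven.

Both treatments therefore get a full series. I'll infiltrate dark-adapted leaves for one hour with water or 3 mM streptomycin and sample before exposure, immediately afterwards, and at one, two and four hours. Recovery must be at 10–20 µmol photons m⁻² s⁻¹, since the enzyme needs light to work fully. Each leaf gets five dark minutes, an Fv/Fm reading and then liquid nitrogen.

My readout is 100 × (Z + 0.5A)/(V + A + Z), where V is violaxanthin, A antheraxanthin and Z zeaxanthin. Equal peaks and a higher tail with streptomycin would suggest slower reconversion. I'll run a pigment pilot and replicate enough to see roughly ten points. Before believing a null result, I'll check uptake by confirming that treated leaves cannot restore Fv/Fm after severe stress.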